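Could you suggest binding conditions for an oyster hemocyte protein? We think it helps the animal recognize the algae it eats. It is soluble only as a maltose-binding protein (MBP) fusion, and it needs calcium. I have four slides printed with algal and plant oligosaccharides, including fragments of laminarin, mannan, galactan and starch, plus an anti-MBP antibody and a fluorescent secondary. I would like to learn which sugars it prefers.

Your tag will bind the starch fragments, so block it with maltotriose. Maltose at 10 mM is about 10,000 times its Kd, yet can leave MBP on printed maltotriose and longer chains, which bind the tag more tightly. Free maltotriose competes about sixfold better.

1. Incubate the fusion for 15 minutes in TBS, pH 7.4, with calcium, 0.1% BSA and **10 mM maltotriose**.
2. Apply it to the slide, keeping that sugar concentration in any antibody solution.
3. Wash twice with buffer containing 0.01% Tween-20 and once without detergent, with **1 mM maltotriose in all three washes**. Spin dry.

Spend two slides on equimolar MBP alone, detected identically, with and without maltotriose. Its starch signals should disappear with competitor. This check matters because the recipe is untested in TBS. Also confirm that your antibody recognizes sugar-bound MBP.

Accept glycans that are positive in every replicate and blank in the blocked control. Maltotriose could also inhibit a glucose-binding oyster protein, so you would need another tag to rule out starch recognition.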